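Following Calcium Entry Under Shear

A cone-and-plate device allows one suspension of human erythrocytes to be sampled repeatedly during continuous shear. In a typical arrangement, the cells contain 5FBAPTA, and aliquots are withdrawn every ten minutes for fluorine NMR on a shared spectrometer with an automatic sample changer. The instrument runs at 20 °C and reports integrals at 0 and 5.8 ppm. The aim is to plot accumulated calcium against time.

These default settings understate accumulation. Perhaps a third of the chelated calcium lies in an apparently protein-bound complex that is invisible at 20 °C. Wash each aliquot in calcium-free saline, lyse it by freezing and thawing, and collect a relaxed spectrum at 37 °C. Fit the broad resonance near 7.3 ppm (P) alongside the free (F) and bound (B) lines, then plot total chelator multiplied by (B + P)/(F + B + P). Because the missing share is only roughly known, determine P at every time point.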